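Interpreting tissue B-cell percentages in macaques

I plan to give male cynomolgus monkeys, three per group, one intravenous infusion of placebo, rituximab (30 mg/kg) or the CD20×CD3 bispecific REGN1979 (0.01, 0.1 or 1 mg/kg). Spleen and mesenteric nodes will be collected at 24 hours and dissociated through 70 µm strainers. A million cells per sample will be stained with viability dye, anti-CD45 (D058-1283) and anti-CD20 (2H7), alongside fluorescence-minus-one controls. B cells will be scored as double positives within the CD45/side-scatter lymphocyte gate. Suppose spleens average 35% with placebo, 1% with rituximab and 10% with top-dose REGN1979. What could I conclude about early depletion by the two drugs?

You could conclude that both drugs reduce the proportion of cells that stain for CD20, but not how many B cells either removed, or that rituximab depletes faster.

The difficulty is that 2H7 and rituximab bind overlapping epitopes on CD20. A 30 mg/kg dose gives plasma concentrations of roughly several hundred µg/mL, and at 24 hours surviving splenic B cells should be heavily coated. Much of that drug will stay bound through washing, so these cells will be scored as CD20-negative. You could therefore see 1% with either near-complete depletion or many survivors. Fluorescence-minus-one controls cannot reveal this.

REGN1979 may also interfere with staining, but it has only one CD20-binding arm and is given at a thirtieth of the dose or less. Masking should thus be greater with rituximab and could account for the whole gap between 1% and 10%, or even hide the opposite ranking. The fall from 35% to 10% is compatible with real killing, though it is not a clean measure of it. Routine dissociation losses matter much less, since the placebo samples share them.

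Before dosing, add a B-cell marker independent of CD20, such as intracellular CD79a or a macaque-reactive CD19 clone, and count cells per gram of tissue. Cells positive for that marker but negative with 2H7 are survivors with masked or lost CD20, while disappearance of both markers would support true depletion.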